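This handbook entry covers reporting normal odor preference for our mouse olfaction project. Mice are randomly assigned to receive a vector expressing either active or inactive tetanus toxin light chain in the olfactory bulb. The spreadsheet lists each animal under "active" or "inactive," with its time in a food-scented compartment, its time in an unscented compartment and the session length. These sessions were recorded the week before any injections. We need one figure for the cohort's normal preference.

The sessions preceded injection, so no mouse was expressing either protein. Inactive toxin can weaken behavior in flies, making it a doubtful stand-in for normal, but that concern requires the protein to be present.

1. Pool both groups, because their labels describe only future treatment.
2. Calculate (scented time − unscented time)/session length for each mouse, so that sessions are comparable.
3. Take the mean and confidence interval across mice, because animals are the replicates.
4. Report this as normal preference without adjustment, because it already comes from non-expressing animals.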